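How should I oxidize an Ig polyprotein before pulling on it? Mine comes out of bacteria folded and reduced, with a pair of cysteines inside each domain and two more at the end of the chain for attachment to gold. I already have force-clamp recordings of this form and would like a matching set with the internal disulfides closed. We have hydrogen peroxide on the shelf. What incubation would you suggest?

Add copper, because buried pairs can stay largely reduced through days of peroxide alone, probably shielded by the fold. In buffer without reductants or chelators, combine your protein with 1 mM CuCl₂ and 0.3% peroxide overnight. Try 4 °C, and use room temperature if many full-length steps persist. Next, apply 20 mM TCEP on ice for 30–60 minutes, which reopens the gold-binding thiols while leaving well-buried bonds intact. Finish with gel filtration into buffer containing 1 mM EDTA. Experience is limited to titin, so compare step sizes with your reduced recordings and check intact mass.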